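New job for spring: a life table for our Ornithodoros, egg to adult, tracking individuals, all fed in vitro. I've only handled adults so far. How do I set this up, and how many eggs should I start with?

I'd start with about 200 eggs, 20 from each of ten females. If 80% hatch and 40% of those mature, you'll have about 64 adults, enough to estimate development time for each sex. Those are planning guesses, so go to 300 if your colony's young stages haven't been fed in vitro before. Allow nine to twelve months, possibly eighteen.

1. Check what your species' larvae do. Those of moubata moult without feeding, many others feed within an hour, and some attach for days, which needs a silicone membrane and regular blood changes. Those of tholozani seem too small for membranes, so immerse them overnight at 35°C, 14 to 32 days after hatching, five per tube in 100 µL of heparinized cattle blood. Then wash three times in phosphate-buffered saline and dry. Tracking individuals means immersing them singly, which is unproven, as is immersion for other species that refuse membranes, so check survival and moulting on spares first.

2. Practise on a spare clutch now, so your life table doesn't measure your learning curve. Use a fine brush over a white tray edged with double-sided tape.

3. Feed and pair the parents about a month ahead, house pairs separately, and check daily for eggs.

4. Put randomly chosen eggs into individual numbered tubes with filter paper and very fine mesh lids. Leave some siblings undisturbed to see whether handling reduces hatching. If it does, score hatching by clutch and isolate the larvae.

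5. Keep them dark at 27°C over saturated sodium chloride (75% humidity), with a logger, and spread families across boxes.

6. Feed at a fixed interval, say 14 days after hatching or moulting, rounded to your next feeding day. For membrane feeds, offer defibrinated blood from one source at 37°C through thinly stretched Parafilm for an hour. Short lengths of tubing held against the membrane keep individuals separate. Offer refusers another meal weekly.

7. Check daily around moults and otherwise three times a week. Record mother, feeds offered and taken, moult dates, death and adult sex. Remove each cast skin so it's counted only once.

Report survival and duration by stage, and instar number by sex, since males often mature earlier. Censor escapes and handling accidents, but keep persistent refusers in, or survival will look too good. If you also want population growth rates, allow several more months to follow female survival and egg laying.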